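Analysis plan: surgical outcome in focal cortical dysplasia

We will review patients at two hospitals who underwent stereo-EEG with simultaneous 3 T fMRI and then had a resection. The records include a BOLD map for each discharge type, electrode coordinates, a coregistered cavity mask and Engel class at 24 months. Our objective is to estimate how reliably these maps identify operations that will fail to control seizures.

Counting every spared maximum as a predicted failure could wrongly include many patients who do well, because electrode artefact can push the relevant cluster down the ranking. We will therefore reserve that prediction for maps with no significant cluster resected.

Positive responses will be thresholded at z > 3.1 and cluster P < 0.01. Maps will qualify if their two leading cluster peaks, z1 and z2, satisfy 0.0813·z1 + 0.6135·(z1 − z2) > 1.

The primary Fisher's exact test will compare Engel I–II versus III–IV between maps whose maximum lies in the cavity and maps whose clusters were all spared. Two other groups will be tabulated as indeterminate: those with a spared maximum within 2 cm whose cluster overlaps the cavity, and those with only a weaker cluster resected. They will be pooled solely in a sensitivity analysis.

We will vary thresholds, measure distances from resected secondary clusters to contacts, and examine every qualifying map for additional foci. Because prior evidence is modest and conflicting, we will check predictive values separately at each hospital.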